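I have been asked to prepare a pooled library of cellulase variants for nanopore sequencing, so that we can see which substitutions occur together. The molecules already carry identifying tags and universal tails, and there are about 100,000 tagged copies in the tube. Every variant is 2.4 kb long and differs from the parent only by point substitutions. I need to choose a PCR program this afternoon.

Does this need anything special? If I had a few dozen templates spanning 0.7–10 kb, I would need enough yield without losing the long ones. I would then run four ten-cycle rounds, cleaning with beads and carrying a third into fresh mix between rounds. But these molecules are all 2.4 kb, so none has a length advantage, and they are plentiful. I will run one ordinary PCR with the universal primers, using the fewest cycles that give enough DNA. Then I will clean it, confirm a single band, and make the library.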